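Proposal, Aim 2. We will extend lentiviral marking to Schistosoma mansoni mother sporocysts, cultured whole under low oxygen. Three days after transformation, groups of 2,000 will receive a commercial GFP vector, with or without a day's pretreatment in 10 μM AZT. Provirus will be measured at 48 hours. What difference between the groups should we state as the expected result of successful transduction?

Review. Any predicted difference assumes that dosing the medium amounts to dosing the cells. With an intact organism, a blocker may be stopped at the surface, expelled, or left in an inactive form. The reaction then goes ahead, and the control appears to say that it never took place. If AZT fares this way in sporocysts, promising a large drop would commit you to reporting failure when the method had worked.

I would be prepared for no difference. Intact schistosomula of this species give roughly the untreated signal, or more, at your dose, even though sequencing supports integration. Nevirapine does no better despite requiring no activation, so substituting it is no safeguard. The evidence is limited, the delivery explanations are untested, and sporocysts may behave differently. Keep the AZT group as a direct, exploratory test of their sensitivity.

Please rewrite the expected result around two other measurements. Active, DNase-treated vector should give clearly more provirus than an equal dose heated at 65°C for two hours. Sequencing should also recover vector ends joined to at least 30 uniquely mapped host bases, at mapping quality 30. State that you will accept transduction if heating abolishes the signal and authentic junctions are present, even if AZT changes nothing.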